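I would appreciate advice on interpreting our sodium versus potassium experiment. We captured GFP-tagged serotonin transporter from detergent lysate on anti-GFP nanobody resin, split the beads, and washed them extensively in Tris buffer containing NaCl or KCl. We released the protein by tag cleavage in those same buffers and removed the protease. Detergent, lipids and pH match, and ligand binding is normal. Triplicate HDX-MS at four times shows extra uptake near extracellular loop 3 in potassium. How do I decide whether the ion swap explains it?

A standard comparison will answer this. Extra controls are needed when an eluent, such as imidazole from a nickel column, follows the protein into labeling, where it might affect the two states unequally. You released your transporter by cleavage directly into its final buffers, so there is no eluent to account for.

Start by validating the loop peptides and confirming that both sets had the same labeling and quench conditions. Next, compute the potassium mean minus the sodium mean for each peptide at each time. The standard error is √[(s₁² + s₂²)/3], using the two replicate standard deviations. Turn this into a confidence interval with the appropriate t value, adjusting for multiple testing. Expect differences much below a third of a deuteron to be hard to resolve.

Then check whether the increase holds at successive times and in overlapping peptides, and apply the same criteria across the protein. If the loop passes, conclude that replacing sodium with potassium increases its exchange under your conditions. Your two existing sample sets are sufficient for that conclusion.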